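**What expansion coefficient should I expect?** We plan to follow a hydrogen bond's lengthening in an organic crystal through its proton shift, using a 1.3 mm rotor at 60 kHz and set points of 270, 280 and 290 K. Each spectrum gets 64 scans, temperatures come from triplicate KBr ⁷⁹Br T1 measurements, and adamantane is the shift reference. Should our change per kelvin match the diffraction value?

**Best answer:** Your whole horizontal axis comes from repeating one method. Repeats reveal scatter, but whatever that method gets consistently wrong survives them, so the answer can move well beyond its error bars when the method changes. Computational chemists meet this when a popular calculation makes excited rings look more antiaromatic than a fuller treatment does, although its own diagnostics look healthy.

Your unvaried method is T1. Near room temperature under fast spinning, it can disagree with the KBr shift thermometer by about 10 K and overstate a span by half, even while matching the set-point steps. Your coefficient would then be about a third too small, and you might blame the relation between shift and bond length. The cause is unknown and other labs' results are mixed, so test your probe.

At all three set points, with your experimental spinning rate and gas flows, measure both T1 and the drift-corrected bromine shift, anchored at a known temperature under slow spinning. Then run neat methanol in a sealed rotor. Compare absolute temperatures and spans separately, and adopt methanol's scale if a second method supports its span within 1–2 K.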